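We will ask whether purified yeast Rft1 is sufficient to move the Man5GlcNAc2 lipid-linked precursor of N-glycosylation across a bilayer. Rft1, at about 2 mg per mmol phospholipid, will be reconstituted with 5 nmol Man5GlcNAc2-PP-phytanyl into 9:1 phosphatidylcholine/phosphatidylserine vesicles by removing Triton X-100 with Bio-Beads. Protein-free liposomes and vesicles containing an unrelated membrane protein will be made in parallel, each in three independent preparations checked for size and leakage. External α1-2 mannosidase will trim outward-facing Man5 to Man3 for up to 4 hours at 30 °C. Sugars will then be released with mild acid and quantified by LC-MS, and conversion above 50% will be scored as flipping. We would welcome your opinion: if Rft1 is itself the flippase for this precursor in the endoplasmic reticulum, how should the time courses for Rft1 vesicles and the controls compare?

The assay rests on accessibility. External mannosidase removes the two α1-2-linked mannoses from outward-facing precursor, while inward-facing precursor stays protected unless it crosses. Reconstitution from detergent should place roughly half in each leaflet, and spontaneous movement of such a large, charged headgroup is negligible over four hours. Flipping should need no added energy, since trimming continually depletes Man5 from the outer leaflet.

The point most worth checking is whether enough vesicles will contain Rft1 to give a clear signal. At 2 mg per mmol, there is roughly one protein per 30,000 lipids, or two to three per 100 nm vesicle. Even if only half of those copies were active, around 70% of vesicles would have one, giving roughly 85% conversion. The loading is therefore adequate. The leakage checks and unrelated protein address nonspecific access, and the measured control plateaus will show how close the starting distribution is to the nominal 50%.

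If Rft1 is the flippase, all three preparations should show a similar initial rise as the outer pool is trimmed. Both controls should then level off near 50%, while Rft1 vesicles continue clearly beyond them, plausibly to roughly 70–90%, with the final level set by the share of substrate in vesicles carrying active protein. That separation, reproduced across the three preparations, would support the sufficiency of Rft1.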